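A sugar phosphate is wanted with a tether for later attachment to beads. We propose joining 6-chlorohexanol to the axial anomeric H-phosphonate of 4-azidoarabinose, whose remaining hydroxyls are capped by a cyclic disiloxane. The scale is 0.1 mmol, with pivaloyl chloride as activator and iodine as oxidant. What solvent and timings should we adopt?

Pivaloylation of the sugar's hydroxyls might be the first concern, but none is free.

The open choice concerns the ingredient that will make up most of the flask. At such levels, properties normally ignored begin to control the outcome. In plant microscopy, a high-salt wash can make certain antibodies stain cell walls poorly, probably by loosening their binding, so that a buffer problem passes for a missing target.

Habit would supply pyridine here, and its overlooked property is nucleophilicity. Once activated, the anomeric phosphorus group leaves readily, and pyridine can take its place. Much of the sugar may become an N-glycosyl pyridinium salt, while the tether gets blamed for coupling badly.

Use 2,6-lutidine, in which flanking methyl groups shield the nitrogen. Dissolve the dried H-phosphonate in 1–2.4 mL, add five equivalents of alcohol, and then add 4.5 of pivaloyl chloride dropwise. Allow roughly 22 hours at room temperature, checking by ³¹P NMR. At completion, cool to 0 °C and stir for an hour with 1.5 equivalents of iodine in 1 mL of 50:1 lutidine/water, so that neither stage contains pyridine. Size the bead preparation for a diester yield near 40%.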